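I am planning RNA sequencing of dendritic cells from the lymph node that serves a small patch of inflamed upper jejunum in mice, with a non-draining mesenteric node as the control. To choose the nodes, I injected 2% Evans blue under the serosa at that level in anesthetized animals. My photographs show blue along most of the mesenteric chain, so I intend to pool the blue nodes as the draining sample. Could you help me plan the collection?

Redo the map before collecting anything. Evans blue at 2% spreads along the gut, lymphatics and nodes, so your pool may include nodes that do not serve the patch. Their cells would dilute the expression changes you want to find.

Use black Chinese calligraphy ink, which stays near the injection and reaches the node within seconds. AMI is a brand known to work. India ink and graphite are not substitutes, because they remain in the wall without visibly draining.

1. Test your bottle in the ileum of an anesthetized mouse. Use it as supplied, since no best dilution is established. It passes if the spot stays compact and a vessel and node darken within a minute.
2. In mice reserved for mapping, expose the upper jejunum and the node chain, and start filming.
3. Slide a 29G needle in horizontally, bevel up, and deliver 10 µl. A small subserosal pocket shows that you have stayed out of the lumen.
4. Trace the dark vessel to its node and photograph at one minute. Counting the four small-intestinal nodes from the proximal end, expect the first and second. If good pockets give no drainage, replace the ink first.
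5. Inject fluorescent antigen at the same site in other mice, and run each node separately by flow cytometry after 24 hours. Labeled dendritic cells should appear only in the mapped nodes.
6. For sequencing, use animals that received no tracer. Sort cells from each confirmed node separately, and take a node that was negative in both checks, probably the fourth, as your control.

The preference for this ink rests on qualitative observations with one brand of each ink. Include inflamed animals in your mapping to check that it holds in your model.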